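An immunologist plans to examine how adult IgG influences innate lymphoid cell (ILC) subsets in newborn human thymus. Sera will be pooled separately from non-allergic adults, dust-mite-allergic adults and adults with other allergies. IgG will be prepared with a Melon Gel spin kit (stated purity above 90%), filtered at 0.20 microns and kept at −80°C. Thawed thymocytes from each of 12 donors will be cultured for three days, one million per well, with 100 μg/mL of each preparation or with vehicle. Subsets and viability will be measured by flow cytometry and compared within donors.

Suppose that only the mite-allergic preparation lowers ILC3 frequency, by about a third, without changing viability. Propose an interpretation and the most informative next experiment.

Melon Gel retains most serum proteins and lets IgG flow through, so the product reflects each pool's IgG repertoire, with some impurities. Could IgE from allergic donors be the active one? Even allergic serum typically contains only about 0.1–1 μg/mL IgE against roughly 10 mg/mL IgG. Complete carryover would therefore put only about 1–10 ng/mL in the wells, and just part of that would be mite-specific. No allergen is added to cross-link it, cells bearing the high-affinity IgE receptor are scarce among thymocytes, and the other allergic pool probably also has raised IgE yet does nothing. IgE is an unlikely explanation.

The best interpretation is that IgG in the mite-allergic pool differs in specificity, subclass or glycosylation in a way that lowers ILC3 representation, either directly or through neighbouring cells. Unchanged viability argues against general toxicity, although the fall could reflect altered differentiation, proliferation or survival of this small subset.

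The twelve thymus donors establish that the response to this pool is reproducible. The most informative next experiment is to test IgG from individual adults in each group, perhaps eight to ten, on the same thymocyte samples, recording absolute ILC3 counts as well as frequencies. A consistent fall across mite-allergic adults would tie the activity to mite allergy, and would justify depleting mite-specific IgG and comparing Fab with Fc fragments to find the mechanism.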